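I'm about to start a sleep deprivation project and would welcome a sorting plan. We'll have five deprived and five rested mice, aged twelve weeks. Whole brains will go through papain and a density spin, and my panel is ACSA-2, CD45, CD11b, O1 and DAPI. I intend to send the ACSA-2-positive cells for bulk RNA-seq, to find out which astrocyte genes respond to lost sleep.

Narrow your collection to ACSA-2-high cells. Taking the intermediate events too raises neuronal and endothelial markers, which you could mistake for astrocyte expression.

Start from live singlets negative for your three exclusion markers. Gate high and intermediate events separately, and confirm that their scatter differs. On a practice brain, compare high-only, combined and unsorted material by qPCR for astrocyte, neuronal and endothelial genes, noting yields. If neither sort cleans up well, revisit the preparation and gates.

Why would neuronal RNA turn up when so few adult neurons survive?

Sequencing reads any RNA in the tube, and your exclusions target immune cells and oligodendrocytes. What the intermediate events actually are is unknown. They could be debris and other cells, or dim or damaged astrocytes carrying foreign RNA. Leaving them out lowers the signal either way.

After sequencing, compare log2 transcripts per million for Slc1a2 and Aqp4 against Tubb3, Snap25, Pecam1 and Tie1, expecting some residual signal. Use one high-only gate for all ten mice, and confirm that both contaminant sets are low before interpreting sleep effects.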